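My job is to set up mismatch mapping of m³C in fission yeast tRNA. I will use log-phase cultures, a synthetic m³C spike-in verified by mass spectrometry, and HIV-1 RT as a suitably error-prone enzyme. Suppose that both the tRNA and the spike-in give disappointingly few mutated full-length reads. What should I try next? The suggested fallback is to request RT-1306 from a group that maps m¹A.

The obvious fear would be that these cultures contain little m³C, but that could not explain a poor yield from the verified spike-in.

What strikes me is that both candidates were shortlisted for achievements elsewhere. A stand-in criterion helps only if it tracks the property I need. If it does not, I can work down the entire list while a better option never gets onto it.

My stand-ins are overall error rate and bypass of m¹A, and neither need predict crossing and miscopying m³C. If RT-1306 also disappointed, I might declare the yeast sites unreadable after trying only two closely related enzymes.

I should try ProtoScript II next, or indeed first. I would have expected an M-MuLV derivative to stall, yet it stops less at m³C than HIV-1 RT and mutates a little more than either HIV enzyme. This is unexplained, and the ranking comes from one sequence context with possibly too little magnesium for the HIV enzymes. It works on human tRNA, but yeast needs checking.

I will use its supplied buffer with 1 mM dNTPs and 10 mM DTT, for one hour at 42 °C and then 16 hours at 35 °C. If mutated read-through rises as a share of all spike-in reads reaching the site, and yeast serine and threonine tRNAs show AlkB-sensitive mismatches at position 32, I will adopt it.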